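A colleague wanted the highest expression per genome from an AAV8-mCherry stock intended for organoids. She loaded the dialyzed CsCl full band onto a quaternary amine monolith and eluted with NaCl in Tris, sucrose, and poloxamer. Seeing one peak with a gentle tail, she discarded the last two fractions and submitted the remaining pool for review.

**Review:** Trimming cannot remove particles that elute beneath the main peak. In magnesium-free buffer, that is largely where full capsids with externalized VP1 N-termini lie, and CsCl does not remove them either. They are only marginally more deamidated than the rest.

Repeat the separation with both buffers containing 10 mM MgCl₂, then reject the resolved late peak. Magnesium provides the selectivity, so do not substitute 2 mM without testing it on AAV8. Any potency gain should be modest and is not firmly established, so confirm it with genome-matched dose curves.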